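Dear student,

Why would an addition that ought to speed a process slow it down? Pharmacologists expect a second drug outside a cell to hasten export of the first through the transporter OCT1. With some pairs export slows instead, possibly because the newcomer builds up inside and occupies the transporter's inner face. Two things that each work alone may obstruct each other when they need the same place. Your project brought this to mind.

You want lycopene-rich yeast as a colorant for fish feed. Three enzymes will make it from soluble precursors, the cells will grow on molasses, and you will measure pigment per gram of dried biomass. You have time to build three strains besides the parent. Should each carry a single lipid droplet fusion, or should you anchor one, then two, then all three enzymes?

Think of the droplet surface as the transporter, and each further fusion as the second drug. Anchored proteins appear to compete for room, so the cumulative series could bury your best fusion's benefit. Nor could its titers distinguish crowding from an enzyme damaged by its anchor.

Choose single fusions. Unlike the pharmacologist, you can keep the rivals away from the contested site by leaving them unanchored. Use two strains for the last enzyme, whose substrate is the most hydrophobic, one facing inward and one facing the cytosol. Use the third for the first enzyme, facing the cytosol. Co-anchoring loses much of the yield in some labs' pathways and none in others, so if you later combine the winners, test them against the best single fusion.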